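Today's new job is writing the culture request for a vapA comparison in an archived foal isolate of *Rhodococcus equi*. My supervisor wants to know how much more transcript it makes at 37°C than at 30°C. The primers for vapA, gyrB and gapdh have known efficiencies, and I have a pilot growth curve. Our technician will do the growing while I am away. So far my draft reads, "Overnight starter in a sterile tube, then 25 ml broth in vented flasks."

That wording could easily get me disposable plastic, which can induce vapA even at 30°C. A response of a couple of hundredfold could then look like a few fold, and I would blame the isolate. Naming a trusted brand won't protect me, because the effect changes between lots.

My request will instead say: "Grow three independent starters overnight in GLASS tubes in brain heart infusion, about pH 7, at 30°C and 200 rpm. Dilute each to OD600 0.1 in two loosely capped 250 ml GLASS flasks, 25 ml each, one per temperature. Harvest at matching growth phase, confirm that pH has not dropped, and stabilize RNA immediately. Use plastic only for the quick spin."

Afterward I'll compute Q = A^(30°C glass Cq − test Cq), with A the measured amplification per cycle, and divide vapA's Q by the geometric mean for gyrB and gapdh.

I anticipate something around a hundredfold. Plastic's effect in flasks is unknown, so any substitute lot must first match glass in replicate 30°C cultures.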